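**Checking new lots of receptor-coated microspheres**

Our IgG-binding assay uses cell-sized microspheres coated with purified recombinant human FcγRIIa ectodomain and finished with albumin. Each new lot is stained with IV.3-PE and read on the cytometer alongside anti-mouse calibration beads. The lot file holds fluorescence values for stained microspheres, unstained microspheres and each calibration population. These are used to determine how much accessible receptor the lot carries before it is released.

The fluorescence comes from labeled antibody bound to each particle, and the calibration beads translate it into sites. Saturating IV.3 can also bind FcγRIIb, so samples carrying both receptors require unlabeled, aglycosylated 2B6 in every FcγRIIa tube. These microspheres carry only FcγRIIa, so use the standard procedure.

1. Titrate IV.3-PE on microspheres and calibration beads, because they may saturate at different concentrations.
2. Stain both at one saturating concentration for about 20 minutes, then wash cold. Omit 2B6, since it has no target here.
3. Acquire both in the same session with identical PE settings, so that the calibration applies.
4. Fit log binding capacity against log fluorescence. Convert the stained and unstained readings, then subtract to remove background.
5. Record antibody-binding sites per microsphere, because bivalent binding can undercount receptors by up to twofold.

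Before adapting this entry to leukocytes, check whether 2B6 removes IV.3 staining from B cells without lowering it on monocytes. Not all laboratories see the same cross-reactivity.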